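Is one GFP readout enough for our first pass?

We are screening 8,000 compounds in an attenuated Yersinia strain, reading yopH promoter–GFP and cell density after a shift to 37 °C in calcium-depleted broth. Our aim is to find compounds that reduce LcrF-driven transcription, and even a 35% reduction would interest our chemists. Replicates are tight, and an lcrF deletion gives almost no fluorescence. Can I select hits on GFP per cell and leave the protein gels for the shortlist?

Yes, that order suits your aim.

It causes trouble when people use a yop promoter to look for partial inhibitors of secretion. Blocking export lowers transcription only indirectly, through feedback that appears to require a strong block. A compound can therefore halve secretion without dimming the reporter, and such projects need a secretion measurement on the whole library.

You are looking for reduced transcription, which is what your reporter measures. A compound that partly inhibits LcrF needs no secretion feedback to show up.

Go ahead and subtract background, divide GFP by cell density, and compare each well with the vehicle controls on its plate. Set the cutoff from replicate noise, repeat the hits, and discard compounds that are toxic or quench fluorescence.

Strong secretion blockers may also land on your shortlist, so retest it at 37 °C in high calcium, where secretion feedback is off. Include your lcrF deletion to show that a further drop is detectable. For compounds that lower GFP in both media, check unrelated genes and virulence plasmid copy number, then run your gels.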